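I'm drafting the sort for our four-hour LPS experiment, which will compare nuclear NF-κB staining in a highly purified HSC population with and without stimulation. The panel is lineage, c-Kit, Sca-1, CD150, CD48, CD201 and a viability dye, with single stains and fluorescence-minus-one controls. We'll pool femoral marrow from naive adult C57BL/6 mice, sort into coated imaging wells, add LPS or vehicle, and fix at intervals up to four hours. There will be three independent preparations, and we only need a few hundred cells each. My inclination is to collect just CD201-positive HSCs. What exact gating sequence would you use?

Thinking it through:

My first thought with LPS is marker distortion, because inflammation raises Sca-1 and can blur the usual stem and progenitor gates. Here, though, the mice are naive and sorting comes before stimulation, so later changes cannot affect which cells enter either arm. Both arms start from the same population.

What would requiring CD201 leave behind? In unperturbed adult C57BL/6 marrow, it enriches for durable repopulating activity within the CD150-positive, CD48-negative fraction, so the excluded cells are disproportionately less primitive. They might respond differently to LPS, but your question concerns highly purified HSCs, and excluding them serves that aim. Yield should be adequate for a few hundred cells from pooled femurs. Once they are in the wells, four hours leaves essentially no time for division to reshape the population, and any effects of bound antibody or sorting stress are shared with the vehicle cells. I see no persuasive reason to broaden the gate.

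I would start with a generous forward and side scatter gate that removes debris while retaining small cells, then select singlets by forward scatter area against height, followed by viability dye negative cells. From those, take lineage-negative cells, then the c-Kit-high, Sca-1-positive population, then CD150-positive, CD48-negative cells, and finally CD201-positive cells. Use the single stains for compensation and your fluorescence-minus-one controls to guide the CD150, CD48 and CD201 boundaries, applying the same criteria to all three preparations.

I am confident this suits your comparison, so collect just the CD201-positive HSCs, sorting in purity mode directly into the coated wells containing medium.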